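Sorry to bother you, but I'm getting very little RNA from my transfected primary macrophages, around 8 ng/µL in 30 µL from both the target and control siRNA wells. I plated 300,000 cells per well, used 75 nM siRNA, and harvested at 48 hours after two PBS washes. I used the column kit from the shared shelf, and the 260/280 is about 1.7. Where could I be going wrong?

You may not be doing much wrong. You have about 240 ng, which is on the low side but plausible for 300,000 primary macrophages, and enough for qPCR. The 260/280 is unreliable at 8 ng/µL, so 1.7 alone wouldn't worry me.

If you are losing RNA, I'd check these in order:

- Transfection may be killing or loosening cells, which then leave with the washes. That would affect both siRNAs. Try 10 to 25 nM with less reagent, and change the medium after four to six hours.
- Lysis may be incomplete. Skip the washes, aspirate thoroughly, add about 350 µL of lysis buffer with the recommended reducing agent directly to the well, and scrape.
- The shared kit may be at fault. Check that ethanol was added to the wash buffers, and use fresh ethanol for binding.

To separate these, compare untreated, reagent-only and siRNA wells, photographing them before harvest, and extract a reliable cell line pellet alongside. Low yield only in treated wells points to transfection, while a poor pellet yield points to extraction.

If everything checks out, pool two wells or use a micro column with a 14 µL elution. Meanwhile, quantify your existing samples by Qubit and try 50 to 80 ng per reverse transcription.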